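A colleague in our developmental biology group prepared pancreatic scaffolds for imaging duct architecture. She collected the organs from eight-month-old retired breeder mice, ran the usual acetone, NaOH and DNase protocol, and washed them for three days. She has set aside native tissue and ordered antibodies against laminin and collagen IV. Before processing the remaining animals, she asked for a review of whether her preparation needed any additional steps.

The donors were eight months old, so their pancreatic matrix was fully mature. That makes her standard protocol a suitable choice, and she can continue with it.

Age is worth checking because embryonic and newborn pancreas can collapse when its cells are removed, even after a short exposure to dilute alkali. Such tissue benefits from 5 minutes in 5 mM EDC, a carbodiimide crosslinker, while the cells still hold the matrix in shape. The benefit is already smaller two weeks after birth, and retired breeders are far beyond that stage. Adding it here would risk binding cell-surface proteins to the scaffold with little reason to expect a gain.

What remains is ordinary quality control. She should confirm that nuclei, cytoplasm and a membrane marker such as E-cadherin have been cleared. She should then compare the duct outlines with her native samples using the two antibodies she has ordered. The review recommends processing the remaining organs in the same way, with these checks on each batch.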